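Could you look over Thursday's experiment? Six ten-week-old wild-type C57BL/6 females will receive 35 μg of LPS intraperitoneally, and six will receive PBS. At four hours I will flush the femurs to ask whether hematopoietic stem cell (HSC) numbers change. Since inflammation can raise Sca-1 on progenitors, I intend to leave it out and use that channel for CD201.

Make room for both antibodies. With your mice, dose and timing, the conventional HSC count stays level, but CD201 within that population falls markedly. Adding a CD201 requirement makes the marrow look depleted, and your proposed swap may do so as well.

1. Stain every sample for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201.
2. Gate live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells identically in both groups.
3. Multiply their fraction of live cells by the live cells per femur. This is your main result.
4. Inside that gate, give the CD201⁺ percentage, CD201⁺ cells per femur and CD201 intensity as separate results.

The likeliest explanation for the fall is that existing HSCs lower CD201, although progenitors gaining Sca-1 could be masking some real departures. I suggest this layout because it displays the total and the marker change either way, rather than because it has beaten other gates for accuracy. Describe a CD201 decline as a change in phenotype, and transplant if you want to claim anything about functional HSC numbers.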